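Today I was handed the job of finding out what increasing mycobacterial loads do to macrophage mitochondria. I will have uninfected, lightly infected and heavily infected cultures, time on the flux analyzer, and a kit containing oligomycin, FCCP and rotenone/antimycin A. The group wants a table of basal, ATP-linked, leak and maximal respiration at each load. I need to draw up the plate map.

My instinct is to give every well all three injections, but that could manufacture a dose response. At high loads, oxygen use after FCCP and the inhibitors can rise beyond its starting level. Calling that background would leave me with negative basal and leak values, while the controls might look fine.

So each load needs six standard wells plus six where solvent replaces FCCP. From the solvent wells I will take the lowest normalized rates after rotenone/antimycin A and average them, load by load. Taking that figure from the last baseline reading gives basal respiration, and taking it from the oligomycin minimum gives leak.

ATP-linked respiration is just baseline minus the oligomycin minimum, so it is safe either way. Maximal respiration is less certain, because I cannot know the background during the FCCP peak. I will subtract the well's own final minimum, then try the solvent figure instead, and say whether the conclusion changes.

Support for this correction is still slim, so my plate is the check. Wherever both sets end at the same rate, ordinary subtraction will do.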